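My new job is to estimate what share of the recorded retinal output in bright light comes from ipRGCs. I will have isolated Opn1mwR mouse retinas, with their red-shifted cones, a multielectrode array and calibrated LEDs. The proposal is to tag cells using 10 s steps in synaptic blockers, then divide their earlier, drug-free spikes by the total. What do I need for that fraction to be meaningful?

My numerator needs coverage, and this tagging can lose around two thirds of putative ipRGCs. Before blocking, I'll also compare bright, cone-matched spectra, tagging units with more sustained firing to the melanopsin-high one but no equivalent onset rise. Thin evidence suggests a third of positives could be false, so I need melanopsin knockouts too.

Other labs' results vary, so I'll pilot this against shuffled labels and 60 s blockade steps. If the additions beat chance and mostly escape the longer steps, I'll sum spikes from units passing either test, giving each group's share.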